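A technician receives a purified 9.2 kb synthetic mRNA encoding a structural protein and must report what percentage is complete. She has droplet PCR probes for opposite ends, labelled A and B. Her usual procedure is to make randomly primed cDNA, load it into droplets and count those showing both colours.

**1. Why would her procedure mislead?**

Random priming puts connected regions on different cDNAs, so whole molecules register as fragments.

**2. What should she do instead?**

She should reverse transcribe inside droplets, which can nearly match electrophoresis after Poisson correction. Linked copies per droplet are λA + λB − λeither, each λ being −ln(1 − the corresponding positive fraction). Dividing by the 3′ assay's λ estimates integrity.

**3. Can she trust that immediately?**

She must first test RNA of known integrity. One-step and two-step workflows can both miss regions, and differences between laboratories remain unexplained.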